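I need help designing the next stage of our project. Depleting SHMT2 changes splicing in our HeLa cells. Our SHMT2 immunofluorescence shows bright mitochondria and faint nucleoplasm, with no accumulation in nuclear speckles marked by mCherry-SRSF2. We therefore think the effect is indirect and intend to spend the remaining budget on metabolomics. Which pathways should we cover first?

Images like yours arise either when speckles have no extra SHMT2 or when the antibody cannot detect it there, however well it works elsewhere. Separate these before committing the budget. Express GFP-SHMT2 without its mitochondrial leader, leaving the epitopes intact, and run your existing SHMT2 stain with far-red detection. Verify that nucleoplasmic fusion stains, then inspect GFP-enriched speckles. Corresponding antibody enrichment makes your negative credible and metabolomics a reasonable priority. If that enrichment is missing, or the fusion avoids speckles, keep a local role open. Staining SRSF2 would establish only antibody entry.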